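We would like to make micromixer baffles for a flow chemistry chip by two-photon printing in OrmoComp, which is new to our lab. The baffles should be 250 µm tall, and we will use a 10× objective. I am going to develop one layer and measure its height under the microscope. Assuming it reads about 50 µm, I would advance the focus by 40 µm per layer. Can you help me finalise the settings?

Let developed stacks choose your spacing. In LCM-BA740 printed through a 4× objective, a lone layer can stand about five times taller than the spacing that works, and blocks sliced too coarsely end up short, warped or lost, even with extra power. The gap, if any, is not established for your resin and lens, so spend one slide on it.

At your intended power and speed, write a single layer at the glass and four blocks measuring 100 × 100 × 250 µm. Space their layers at 40, 20, 8 and 4 µm, which are your planned value and a half, a fifth and a tenth of it. Develop the slide exactly as you will the chip. View it from the side, note each block's shape, and divide its height by 250 µm. Tight spacing can overshoot, so the tallest block need not be the best.

If both the single layer and the 4 µm block disappear, correct exposure or adhesion and repeat. Otherwise, print the baffles at the widest spacing that leaves an intact block with a ratio near one, keeping 40 µm if it passes.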